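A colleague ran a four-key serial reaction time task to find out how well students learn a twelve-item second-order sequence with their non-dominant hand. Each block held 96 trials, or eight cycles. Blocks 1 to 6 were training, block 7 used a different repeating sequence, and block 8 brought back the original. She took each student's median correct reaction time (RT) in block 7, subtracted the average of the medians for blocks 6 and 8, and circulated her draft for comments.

Rescore blocks 6 to 8 cycle by cycle, and report the initial cost apart from adaptation and recovery. Students enter block 7 already knowing the rules the sequences share, and their predictions start shifting within two or three cycles. Much of that block therefore reflects people who have partly adjusted. They must adjust again in block 8, which can raise the baseline. The draft probably loses some of the effect at both ends of its subtraction.

1. Commit to the windows before looking. Trials 3 to 26 make a reasonable early window, because the first two targets of a second-order sequence cannot be predicted. Use trials 73 to 96 as the late window.
2. Find each student's median correct RT per cycle, and plot the group curve through all three blocks.
3. Using window medians, compute **initial cost = early block 7 − late block 6**. If training blocks show warm-up or rest effects, subtract early block 6 instead.
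4. Compute **adaptation = (early − late block 7) − (early − late block 6)**. The second bracket allows for ordinary drift within a block.
5. Describe recovery by comparing each cycle of block 8 with baseline. If that block is needed for drift correction, leave out its first 36 trials.
6. Keep the draft's score alongside. Provided the baselines are comparable, its shortfall from the initial cost estimates the dilution. Check split-half reliability before comparing individuals, since 24 trials give a noisy median.

These windows are suggestions drawn from limited eye-movement evidence, and the bias in milliseconds is unknown. Her own plot is the check: if block 7 is flat, the whole-block score is preferable for its precision.

The discussion also needs caution. A sequence change can slow responses whether or not the target was correctly anticipated, so initial cost is not pure sequence knowledge. Likewise, adaptation may only mean that students dropped their old predictions.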